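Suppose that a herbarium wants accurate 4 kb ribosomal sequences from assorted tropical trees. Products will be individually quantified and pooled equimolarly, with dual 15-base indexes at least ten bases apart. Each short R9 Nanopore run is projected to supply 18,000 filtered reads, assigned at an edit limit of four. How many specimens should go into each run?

Uneven representation is the familiar difficulty, and equimolar pooling largely deals with it.

Before dividing, however, examine the numerator, which is a total obtained under a lenient acceptance rule. When identifiers are heavily garbled, leniency rescues true members and admits impostors together, since a damaged identifier can come to resemble someone else's.

Dividing 18,000 by 100 would give 180 trees, apparently well covered but with reads exchanged among them. Consensus calling does not reliably repair this. Probably because of the mixing, mean error is near 2% at four edits, against 0.2% at two, although the penalty may vary with the pipeline.

Capacity should instead be calculated with both indexes matched within two edits. Expect roughly 6,000 reads to remain, enough for about 60 trees at 100 each. Reserve repeat space for any that fall below 30 even at three edits. In the first run, subsample several deeply covered trees with independent references, and reduce later batches below 60 if error is still declining at 100 reads.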